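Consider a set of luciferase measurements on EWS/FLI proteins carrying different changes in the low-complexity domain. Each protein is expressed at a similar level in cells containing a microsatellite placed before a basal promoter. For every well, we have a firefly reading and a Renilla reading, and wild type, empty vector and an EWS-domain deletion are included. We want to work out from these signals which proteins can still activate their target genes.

Firefly output reflects transfection, baseline transcription and activation. Dividing by Renilla removes the first, and dividing by the empty-vector ratio removes the second, leaving F. Relative activity is therefore (F_mutant − 1)/(F_wild-type − 1).

Promoter context does not cancel, because mutants may depend on it more than wild type does. Near zero on an isolated repeat can accompany full native-promoter activity and partial endogenous function, although how often is unknown.

Hence, measure every mutant on the repeat's native promoter too, scoring each reporter separately. Only deletion-like results on both justify "inactive in these assays." Check endogenous function by depletion and rescue.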